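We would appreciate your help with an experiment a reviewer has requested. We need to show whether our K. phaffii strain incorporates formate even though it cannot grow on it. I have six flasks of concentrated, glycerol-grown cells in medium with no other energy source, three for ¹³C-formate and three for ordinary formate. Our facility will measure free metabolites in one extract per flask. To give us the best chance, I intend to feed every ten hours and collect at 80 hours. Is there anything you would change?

Move the collection to about 24 hours. Under these conditions enrichment can rise and then recede while you are still feeding, so 80 hours risks giving your reviewer a false negative. The likely reason is that formate supplies too little energy to sustain assimilation, after which the cells' unlabelled reserves refill the metabolite pools.

1. Bring formate to 30 mM at the start and every six hours, measuring the residue first. This gives you several uptake readings before collection.

2. For each interval, divide the concentration consumed by the time and cell density. Should uptake slow abruptly, collect all six flasks at once.

3. Quench with 60% methanol near −27 °C, filter promptly, and extract with hot 75% ethanol.

4. Ask the facility to prioritise serine and methionine, including fragments that exclude the carboxyl carbon. Controls should match theory within 5%, and the reduction in M+0 should exceed both that measured error and flask-to-flask variation.

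One day is a working choice based on sparse evidence. If you can obtain extra measurements, use them at 2 and 72 hours to check your strain's timing.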